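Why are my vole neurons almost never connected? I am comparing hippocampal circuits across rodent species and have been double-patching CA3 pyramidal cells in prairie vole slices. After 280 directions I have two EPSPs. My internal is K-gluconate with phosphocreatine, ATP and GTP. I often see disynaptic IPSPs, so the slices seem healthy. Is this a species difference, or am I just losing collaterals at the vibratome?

Best answer: It may be neither. Your pipettes leak ATP and GTP as they approach, which might shut down pyramidal-to-pyramidal transmission. Disynaptic inhibition can survive such masking, so those IPSPs do not clear you. Support for this is limited and comes from rats, so try it in voles.

Make an internal without either nucleotide and alternate it with yours in separate, matched slices, keeping an eye on rundown. Gather around 500 directions apiece. Work out each connected fraction and their ratio, with an interval clustered by animal. A clear rise without nucleotides means your recipe was hiding connections.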